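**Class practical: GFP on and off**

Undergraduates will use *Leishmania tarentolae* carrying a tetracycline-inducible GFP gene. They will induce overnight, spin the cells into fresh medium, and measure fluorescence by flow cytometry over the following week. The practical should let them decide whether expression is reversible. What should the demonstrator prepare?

Fluorescence after a wash comes from GFP made earlier plus any still being made. Green cells alone therefore cannot tell students whether the gene has switched off.

1. **Titrate doxycycline beforehand.** Run 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml beside the routine induction, going higher if necessary. Very little may suffice. In a bloodstream *T. brucei* VSG RNAi line, 0.3 ng/ml gives full arrest, and cultures regrow when washed after 12 hours. Your strain and reporter could behave quite differently.
2. **Wash half of each culture after the overnight pulse.** The unwashed half shows whether that dose sustains full expression.
3. **Follow fluorescence, cell number and GFP mRNA all week.** GFP is stable and fades largely through division, so the transcript is the more direct test of shutoff. Check this even at low doses, which will not necessarily switch off any better.
4. **Fix the class dose.** Give students the lowest concentration that produces full fluorescence, once you have confirmed that washing returns its mRNA to the uninduced level.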